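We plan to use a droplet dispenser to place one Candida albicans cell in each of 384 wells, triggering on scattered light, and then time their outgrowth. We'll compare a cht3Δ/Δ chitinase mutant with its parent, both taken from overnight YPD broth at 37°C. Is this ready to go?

Your trigger equates one detection with one individual. Anything merged before detection is undercounted, rather as related groups of neural responses probably fuse in analysis and conceal how many variables they encode.

Here the merging is physical. This mutant stays in chains in YPD at 37°C, and at 30°C too, so wells would get several founders and a false head start. Rejecting large events could select unrepresentative cells.

Change the preculture first. The defect hasn't been seen on nutrient-poor Winge agar at 30°C, so grow both strains there for 24 hours, restreak for 14 hours, and collect directly into PBS, with no broth step. Then dispense test droplets onto a slide. Both strains should give mostly single cells or budding pairs.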